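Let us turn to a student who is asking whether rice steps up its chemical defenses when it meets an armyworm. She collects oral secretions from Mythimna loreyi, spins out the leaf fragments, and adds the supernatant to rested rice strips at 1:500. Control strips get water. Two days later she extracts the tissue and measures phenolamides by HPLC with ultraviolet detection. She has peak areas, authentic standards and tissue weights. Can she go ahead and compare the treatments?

A snap verdict that crude secretions spoil the measurement would throw away usable data. You may be tempted by it because this insect, this tissue and this dilution can give a false negative in another assay. When we measure H2O2 with luminol, something small in the secretions suppresses the light, and the burst from leaf strips can disappear from view. For that job we dialyze at a 3.5 kDa cut-off, apply the retained material at about 1:100, and follow it for several hours.

But look at her detector. She separates extracted metabolites on a column and measures their ultraviolet absorbance. Nothing in that process depends on luminol emitting light, and crude secretions are suitable for metabolite work. Dialyzing could even remove fatty acid conjugates or short peptides that contribute to the response she wants to study.

So yes, she proceeds normally. She converts peak areas to amounts with her standards, divides by tissue weight, and compares treated strips with water controls across biological replicates. Her conclusion then describes the response to the crude secretions she applied.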